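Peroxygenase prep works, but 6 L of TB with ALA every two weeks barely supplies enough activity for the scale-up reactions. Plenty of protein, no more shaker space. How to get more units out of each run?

My best bet is incomplete heme loading, which happens even with ALA. Compare pyridine hemochrome content with protein concentration. If occupancy is low and yours is a CYP152, much of the empty enzyme can bind heme after lysis. Incubate cleared lysate cold for 16 hours with 0.02 mg hemin per mg total protein, then spin, purify and desalt. Confirm the gain in units against an untreated portion. For other peroxygenases, first incubate an aliquot cold overnight with 1 to 2 equivalents of hemin, desalt and assay against a hemin-only blank.

If activity doesn't rise, slow expression with 0.1 mM IPTG at 18 to 20 °C and add 0.1 mM iron, or coexpress the heme receptor ChuA and feed about 10 µM hemin.

If loading is already good, try cleared lysate to avoid purification losses, provided its catalase doesn't steal your peroxide, or outsource one fed-batch fermentation.

Also feed peroxide slowly by pump during reactions. It inactivates the enzyme, so keeping it low can stretch each batch severalfold.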